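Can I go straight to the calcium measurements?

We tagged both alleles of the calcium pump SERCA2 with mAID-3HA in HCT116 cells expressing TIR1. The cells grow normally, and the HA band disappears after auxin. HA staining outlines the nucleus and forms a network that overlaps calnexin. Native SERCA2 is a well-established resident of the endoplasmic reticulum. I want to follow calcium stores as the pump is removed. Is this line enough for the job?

Best answer: Yes, go ahead. A degron can strand a multipass protein early in the secretory pathway without slowing growth, so a protein of unknown location needs a separate small-epitope knock-in to identify its organelle. SERCA2's location was established independently of your construct, however, and your fusion matches it. The calnexin overlap is exactly what you should see, and a second line is unnecessary. Run an auxin time course, confirm loss of the pump by blotting, and measure calcium stores alongside untreated tagged cells and auxin-treated parental cells.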